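A mass spectrometrist would naturally assume that a sugar left on a protein keeps its effect. Yet in one form of antitrypsin, a fucose stops favouring elastase binding when the outermost sugars are removed. It probably works through their placement.

Immunologists meet a comparable surprise on shortening a peptide that stimulates T cells. Its central binding stretch survives, but the response can drop, possibly because residues further out stabilised its presentation. Keeping the recognised part does not guarantee keeping its function.

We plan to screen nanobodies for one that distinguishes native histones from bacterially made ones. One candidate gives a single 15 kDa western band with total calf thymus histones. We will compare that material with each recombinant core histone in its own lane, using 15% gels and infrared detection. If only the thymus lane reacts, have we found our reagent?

The comparison sets a complete mixture against its separated parts, and parts deprived of support tend to bind less.

- Thymus histones match the untreated protein and the long peptide.
- A single recombinant histone matches the trimmed versions.
- Its absent partner matches the lost sugars or flank.

We could thus mistake a need for company for a preference for native material. A nanobody can yield one denatured band while recognising only H2A–H2B, which probably reassociates on the blot.

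Include recombinant H2A plus H2B, H3 plus H4, and all four, matching each amount to its single lane. A reactive pair would overturn the claim. Confirm that dependence by overlaying blotted subunits with their partners, and by ELISA on single histones and assembled complexes.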